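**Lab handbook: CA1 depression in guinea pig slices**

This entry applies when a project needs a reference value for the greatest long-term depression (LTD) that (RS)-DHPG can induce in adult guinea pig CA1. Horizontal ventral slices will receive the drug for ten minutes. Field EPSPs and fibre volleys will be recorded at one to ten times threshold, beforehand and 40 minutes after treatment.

1. Begin by interleaving a few slices at 100 µM and 1 mM. The usual 100 µM gives only about half-maximal LTD in comparable adult rat slices, so it could set the guinea pig reference far too low.
2. Hold slice level and cutting method constant, because LTD varies with the preparation.
3. Prepare 1 mM freshly as about 3.7 mg in 20 mL of saline, and check the pH. An aqueous stock would dilute the salts.
4. Plot EPSP slope against volley amplitude to allow for fibre recruitment. Record the gradient's percentage decrease as LTD.
5. Require stable volleys and prevention of LTD by combined mGlu1 and mGlu5 antagonists, to screen for injury and off-target action. If either fails at 1 mM, retest using 300 µM.
6. If the pilot concentrations give similar LTD, adopt 100 µM. If 1 mM gives more, locate the plateau with 0, 10, 30, 100, 300 and 1,000 µM in separate slices. Confirm that the highest two agree, fit a variable-slope curve, and enter its maximum as the reference.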